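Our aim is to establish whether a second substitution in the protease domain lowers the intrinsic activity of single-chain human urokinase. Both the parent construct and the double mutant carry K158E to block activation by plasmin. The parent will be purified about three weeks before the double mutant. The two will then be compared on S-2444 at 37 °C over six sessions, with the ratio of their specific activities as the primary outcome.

A direct comparison could mistake stock age for a mutational effect. K158E remains cleavable after residue 158, apparently by urokinase itself, so the older stock could gain activity even at 4 °C.

Each protein will therefore enter PBS, pH 7.4, with 10 mM benzamidine directly after purification and dialysis. Every session will begin with size exclusion into inhibitor-free buffer, followed immediately by the assay. Leftovers will be discarded.

Because support for this cleavage is limited and prolonged protection is unverified, we will also measure each batch when fresh and replace any whose activity climbs beyond replicate error.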